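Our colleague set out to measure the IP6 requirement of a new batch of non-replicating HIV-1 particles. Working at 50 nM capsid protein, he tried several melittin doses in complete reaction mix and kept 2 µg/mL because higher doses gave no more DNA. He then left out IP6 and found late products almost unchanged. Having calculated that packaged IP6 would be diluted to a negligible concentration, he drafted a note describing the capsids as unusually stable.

The conclusion is premature because the dose was selected on yield. DNA synthesis can need less melittin than IP6 dependence does, and below about 2.5 µg/mL at this input, unsupplemented reactions may approach supplemented ones. Incompletely removed membrane might be stabilizing the cores, which his dilution calculation cannot address.

He should first omit dNTPs. A late signal that remains would suggest plasmid carryover. If it disappears, he should repeat the melittin series, this time with and without 40 µM IP6 at every dose. That is the essential change. Suitable doses are 1, 2.5, 5, 10 and 20 µg/mL, with 10 as the provisional working value.

Everything else should stay fixed: 50 nM capsid protein, 50 mM Tris at pH 7.5, 100 mM NaCl, 1 mg/mL albumin, 5–8 µM of each dNTP, and 1.65 mM total ribonucleotides with equimolar magnesium. Reactions should run for 16 hours at 37°C beside no-melittin and no-dNTP controls.

After measuring early and late products, he should compute R = late copies with IP6 / late copies without IP6 for each dose. R is only a lower bound when its denominator is at the no-dNTP background. The dose to keep is one where R has settled at a high value and supplemented yield is still strong. Should the products go into a cGAS assay, he should also test melittin with naked DNA, since more than about 25 µg/mL can inhibit sensing.

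If raising melittin selectively removes the signal without IP6, insufficient membrane disruption is the likely explanation for his original result. If the signal survives across the range, unusual stability becomes worth investigating.

The 2.5 µg/mL figure rests on sparse evidence, and residual membrane has not been shown directly. Peptide lot, particle concentration and stray lipid could all move it, so his own paired series should decide.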